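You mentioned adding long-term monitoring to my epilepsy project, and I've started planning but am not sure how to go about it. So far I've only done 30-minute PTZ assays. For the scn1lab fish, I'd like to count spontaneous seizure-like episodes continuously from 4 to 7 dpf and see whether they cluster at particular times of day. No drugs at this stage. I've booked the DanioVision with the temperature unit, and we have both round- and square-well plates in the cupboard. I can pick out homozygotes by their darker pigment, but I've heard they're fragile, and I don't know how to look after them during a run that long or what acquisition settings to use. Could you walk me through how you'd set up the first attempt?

I'd start with one pilot plate, aiming to keep the fish healthy and validate your episode detection.

1. Use square 96-well plates with about 650 µL of E3 per well, or 24-well plates if survival is poor. Intermix 48 dark larvae with 48 siblings, and genotype afterward.
2. Raise them on a 14:10 light cycle and load at 4 dpf with a wide-bore pipette. Homozygotes often lack inflated swim bladders, so exclude only damaged or edematous fish.
3. Evaporation is the main hazard, and top-ups swing salinity and disturb the fish. Fill to the rim, dry the rims, and seal with optical qPCR film for the whole run. Exclude wells with leaks or bubbles, which disrupt tracking. Healthy larvae tolerate sealing at this age, but seizing fish may need more oxygen, so leave half of each group unsealed in this pilot. Top those up daily with warmed distilled water, logging the time and excluding the next 30 minutes.
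4. Hold 28 °C and the same light schedule, discarding the first few hours. Don't feed. Censor failing larvae from when they decline on video, and check heartbeats in motionless fish at the end.
5. Track under infrared at 25 to 30 frames per second or faster, with minimal smoothing, setting detection with the film on. Save video, checking disk space and disabling computer sleep and updates.
6. Flag bursts above roughly 20 mm/s initially, then hand-score clips for whirling and loss of posture. Normal swims can exceed this, so tighten speed and duration cutoffs until siblings rarely trigger them.

Plot episodes per larva per hour, treating lighting transitions separately because they can provoke seizures. Repeat any daily pattern in three clutches, then use constant darkness to test whether it's circadian.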